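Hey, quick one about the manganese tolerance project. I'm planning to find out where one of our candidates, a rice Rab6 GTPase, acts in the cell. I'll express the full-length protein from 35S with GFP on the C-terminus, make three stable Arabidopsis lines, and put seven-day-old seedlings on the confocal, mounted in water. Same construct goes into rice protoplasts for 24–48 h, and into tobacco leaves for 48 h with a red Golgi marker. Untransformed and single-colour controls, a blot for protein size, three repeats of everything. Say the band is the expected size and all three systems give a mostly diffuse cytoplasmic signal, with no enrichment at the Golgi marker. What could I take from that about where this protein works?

Follow the protein from translation to the membrane. Rab6 is made soluble, then bound by Rab escort protein and geranylgeranylated on cysteines at its extreme C-terminus. Those lipids anchor it to membranes. Your fusion puts an entire GFP after those cysteines, which is very likely to block or severely impair the modification. The protein would then be made and fluoresce normally but remain in the cytosol.

Your controls wouldn't reveal this. The lipids add only about half a kilodalton to a fusion of roughly 50 kDa, so the band would look right either way. That band does argue against free GFP as the source of the signal. Agreement among the three systems doesn't help, because all receive the same construct.

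Strong 35S expression could also saturate the escort and prenylation machinery, adding to the normal cytosolic pool. However, a properly modified Rab6 would usually still show puncta above that background, so the tag is the likelier explanation.

You could therefore take essentially nothing about the native protein's site of action from this result, and it wouldn't exclude the Golgi, which remains the likeliest location along with the trans-Golgi network. Before making stable lines, move GFP to the N-terminus and keep the native C-terminus and stop codon. Test that in tobacco with your Golgi marker, ideally at modest expression, alongside a version with the terminal cysteines changed to serines. I'd expect Golgi-associated puncta from the first and diffuse signal from the second. Then check that the fusion retains its manganese tolerance activity.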